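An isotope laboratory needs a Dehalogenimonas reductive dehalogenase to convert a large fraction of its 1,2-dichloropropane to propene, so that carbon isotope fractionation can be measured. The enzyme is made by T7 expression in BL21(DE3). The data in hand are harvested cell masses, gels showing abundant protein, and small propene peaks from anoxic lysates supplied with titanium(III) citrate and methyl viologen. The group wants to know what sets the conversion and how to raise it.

With saturating substrate and stable enzyme, product per amount of cells is approximately

P = E × f × k × t.

Here E is enzyme per amount of cells, f is moles of cobalt per mole of enzyme, k is the turnover rate of cobalamin-loaded enzyme, and t is time. Folding and iron-sulfur content affect k.

Strong T7 expression targets E, which achieves little if f or k is tiny. Therefore select on P. Start with trc in DH5α, which can exceed BL21(DE3) severalfold or more, and can lead even with native B12 uptake alone.

Next raise f by adding btuCEDFB on high-copy pRSFDuet. Absence of T7 polymerase need not mean zero transcription, since a small background multiplied by many copies may suffice. Expect f and P to roughly double.

That mechanism is unverified and the host ranking has narrow support, so compare P between hosts with identical plasmids, and between helper and empty vector.

Finally, purified specific activity is proportional to f × k. Divide it by measured f. A constant quotient across conditions suggests that loading explains the differences.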